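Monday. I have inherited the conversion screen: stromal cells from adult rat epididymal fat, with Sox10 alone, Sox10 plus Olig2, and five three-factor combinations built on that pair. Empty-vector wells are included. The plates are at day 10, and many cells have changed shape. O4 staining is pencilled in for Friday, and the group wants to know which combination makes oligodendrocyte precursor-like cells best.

Friday is too soon, because converted cells only start appearing at three to four weeks. O4 would also mislead me, since Sox10 alone gives proliferating, O4-positive cells that have not fully converted. I can't substitute MBP, MOG, CNPase or O1, as untreated cells already show them. Myelin-associated glycoprotein (MAG) starts out absent and arrives unusually early here. I'll fix at weeks four and six, threshold MAG on the empty-vector wells, and rank by the percentage of cells that are MAG-positive, small-bodied and branched, compared with Sox10 alone.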